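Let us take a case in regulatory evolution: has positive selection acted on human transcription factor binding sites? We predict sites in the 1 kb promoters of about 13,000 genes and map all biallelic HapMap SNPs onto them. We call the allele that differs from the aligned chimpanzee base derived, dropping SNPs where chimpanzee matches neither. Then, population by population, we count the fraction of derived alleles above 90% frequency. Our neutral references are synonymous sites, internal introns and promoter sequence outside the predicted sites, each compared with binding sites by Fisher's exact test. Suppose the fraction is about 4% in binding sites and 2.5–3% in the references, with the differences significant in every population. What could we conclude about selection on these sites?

Our polarity rests on one chimpanzee base, and methylated CpGs mutate fast enough for chimpanzee sometimes to match a rare new human allele. We would then score the common ancestral allele as derived. Could this supply an excess of 1–1.5 percentage points? As a rough estimate, 5–10% of methylated CpG SNPs might be misassigned, and perhaps a third of those would land above 90%, making 2–3% of that class. Such SNPs would therefore need to make up some 30–75 percentage points more of the total in binding sites than in the references. That is implausible. Promoter CpGs lie largely in unmethylated islands, the surrounding promoter sequence shares that environment, and synonymous sites, rich in methylated CpGs, should suffer more from the error. Yet binding sites exceed all three references.

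We can conclude that predicted binding sites are enriched for high-frequency derived alleles, as expected if positive selection has acted on some of them. This is evidence about the class, and does not identify which individual sites were selected.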